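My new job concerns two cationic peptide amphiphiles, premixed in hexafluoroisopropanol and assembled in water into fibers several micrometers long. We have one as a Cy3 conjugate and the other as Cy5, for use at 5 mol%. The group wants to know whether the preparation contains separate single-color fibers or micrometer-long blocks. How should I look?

Any reporter attached to an assembling molecule makes me pause, because it can shift the contacts being measured. Swapping these dyes can change the mean and distribution of cross-correlation, probably through altered packing. That spoils a ranking when pairs differ by about as much as the swap does.

But I have nothing to rank, and no fine degree of mixing to estimate. Self-sorted fibers and large blocks are features that two-color imaging can still reveal. I'll use the conjugates we have, assemble at the circular dichroism plateau, and image well-separated fibers in both channels. Then I'll report whether this preparation shows single-color fibers or long single-color stretches.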